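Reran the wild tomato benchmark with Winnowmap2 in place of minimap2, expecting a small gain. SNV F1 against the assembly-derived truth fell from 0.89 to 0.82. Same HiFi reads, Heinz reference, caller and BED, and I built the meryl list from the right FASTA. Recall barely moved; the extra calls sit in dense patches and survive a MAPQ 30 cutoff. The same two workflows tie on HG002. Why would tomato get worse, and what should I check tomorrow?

Most likely Winnowmap2 is placing reads from wild sequence missing in Heinz onto related repeats, where minimap2 clipped them or gave low MAPQ. That mechanism is unproven, but a drop is unsurprising in divergent plants. High MAPQ only means there is no close runner-up, and your BED cannot exclude reads originating elsewhere. HG002 is too similar to its reference to expose this much.

Tomorrow, take reads from twenty patches, compare their placement, clipping and divergence in both BAMs, and map them to your wild assembly. If they belong elsewhere, filter on gap-compressed divergence (the de tag) and excess depth, tuning on one chromosome and testing on the rest. To confirm, simulate 30x reads from the assembly. Keeping only those originating mostly in one-to-one regions should restore precision and shrink the gap.

If the patch reads belong where they mapped, suspect alignment forced through structural differences, and compare presets and supplementary alignment handling. A minimap2-derived truth set could favour minimap2 too. Also confirm that meryl's k matches Winnowmap's. Unless filtering beats 0.89, keep minimap2.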